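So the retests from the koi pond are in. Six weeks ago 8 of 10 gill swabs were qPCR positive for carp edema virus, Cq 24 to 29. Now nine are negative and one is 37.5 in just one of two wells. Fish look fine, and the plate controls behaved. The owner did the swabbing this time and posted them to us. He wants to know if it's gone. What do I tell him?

Tell him the results are encouraging and the outbreak has probably passed, but you can't say the virus has gone. A Cq of 37.5 in one well is inconclusive and could be a trace of residual virus, and recovered koi may remain carriers.

Owner swabbing and postage could also have lowered the signal, which plate controls won't reveal. Check the extracts for a carp reference gene against the first batch, and rerun the weak sample. If the reference gene is late or absent, repeat both assays at 1:10, since extracts of mucus-heavy swabs can inhibit qPCR. Suspect inhibition if signal appears or Cq rises by clearly less than 3.3. If host DNA is simply low, reswab the gills yourself.

Meanwhile, he should avoid moving fish in or out or sharing equipment. Retest in four to six weeks, ideally with the water at 15 to 25 °C, and again before any sale or mixing. He should ring promptly if fish become lethargic, lie on the bottom or struggle to breathe.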